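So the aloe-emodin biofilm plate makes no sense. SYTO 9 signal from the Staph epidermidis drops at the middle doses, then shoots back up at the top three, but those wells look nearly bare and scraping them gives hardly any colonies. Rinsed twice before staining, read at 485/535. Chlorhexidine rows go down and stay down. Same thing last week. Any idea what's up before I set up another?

My bet is that you're reading the aloe-emodin itself. It absorbs blue light, has broad emission that reaches your 535 window, and is poorly soluble, so at high doses it can precipitate or stick to the plastic and survive rinsing. With bare wells and hardly any colonies, the rebound is very unlikely to be biofilm.

To check, run the dilution series in medium without bacteria, incubate and rinse as usual, and read before and after adding SYTO 9. Signal before staining means compound fluorescence. Signal appearing only afterwards means the dye is interacting with the deposit. Look for yellow-orange specks under the microscope too. If those blanks stay dark, read unstained treated biofilm wells, since residual matrix could be holding the compound.

On the next plate, read every well before staining and subtract that value, keep DMSO constant, and stop the series where precipitation begins. If the background rivals the biofilm signal, use colony counts as your main readout, with crystal violet and matching compound blanks for biomass. Count the middle doses too, since a coloured compound can also dampen fluorescence.

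Keep the plates dark, because aloe-emodin is a photosensitiser and room light can add to the killing.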